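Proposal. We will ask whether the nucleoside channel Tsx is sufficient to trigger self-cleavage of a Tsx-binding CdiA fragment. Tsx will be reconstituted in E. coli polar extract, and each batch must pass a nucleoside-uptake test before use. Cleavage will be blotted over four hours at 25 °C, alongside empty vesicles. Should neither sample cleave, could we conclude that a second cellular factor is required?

Review. Misfolded receptor is the obvious concern, and the uptake test answers it.

However, that test certifies the membrane for the protein's everyday function, while you are measuring a visitor's use of it. A visitor that merely docks and then enters the bilayer unaided may have lipid requirements of its own. Tsx could thus transport perfectly while CdiA stalls, sending you after a factor that doesn't exist.

For Tsx this is only a suspicion. With BamA, though, polar extract supports the receptor's own barrel-folding activity yet gives no detectable cleavage of a BamA-binding fragment, probably because that CdiA must insert itself. Saturated C10 to C14 phosphatidylcholines work there, DMPC best, with over 70% cleavage against about a tenth without receptor. Start with DMPC at a steady 25 °C, then compare headgroups and chain lengths, each with and without Tsx. Receptor-dependent cleavage in any of them would show that no second factor is essential.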